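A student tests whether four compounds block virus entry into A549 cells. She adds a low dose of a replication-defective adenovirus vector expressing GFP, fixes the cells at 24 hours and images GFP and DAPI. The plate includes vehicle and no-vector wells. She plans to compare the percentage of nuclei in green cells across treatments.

**1. When does GFP scoring miss cells that were once green?**

It does so when a virus fuses and kills cells, leaving attached, dark syncytia that must be found as clusters of nuclei.

**2. Does that apply here?**

No. This replication-defective adenovirus vector neither fuses nor lyses the cells under these conditions, so her plan is sound.

**3. How should she proceed?**

She should threshold GFP against no-vector wells, obtain the positive percentage and calculate inhibition as 100 × (vehicle − treated)/(vehicle − no-vector), reporting nuclear counts to flag toxicity.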